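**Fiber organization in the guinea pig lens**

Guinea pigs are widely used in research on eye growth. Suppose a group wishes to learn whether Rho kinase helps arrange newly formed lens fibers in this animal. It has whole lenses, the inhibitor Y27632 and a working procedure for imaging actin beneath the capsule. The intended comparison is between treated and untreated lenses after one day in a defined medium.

Begin by finding how much FGF2 keeps untreated fibers closest to their original state. Maintaining fibers can take far less than inducing them. Mouse lenses stay near normal at about 1 ng/mL, roughly one percent of an explant differentiation dose. At 5–25 ng/mL, their tips become more crowded and less protrusive, so a generous supplement alters the very features being measured. With none, packing becomes irregular.

Those figures are based largely on appearance and have not been established for guinea pigs. Calibrate them in three stages.

1. Fix several lenses immediately, and map where smooth tips and lamellipodia occur relative to the equatorial fulcrum.
2. Hold others for 24 hours in serum-free medium with 0, 0.5, 1 or 5 ng/mL FGF2, and stain all samples alike.
3. Adopt the concentration that best reproduces each mapped zone, extending the series if none does. The neatest array is the wrong choice if it has lost normal lamellipodia.

Only then titrate Y27632 in the selected medium. Include 50 µM and lower doses, bearing in mind that mouse fibers become abnormal at 100 µM.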